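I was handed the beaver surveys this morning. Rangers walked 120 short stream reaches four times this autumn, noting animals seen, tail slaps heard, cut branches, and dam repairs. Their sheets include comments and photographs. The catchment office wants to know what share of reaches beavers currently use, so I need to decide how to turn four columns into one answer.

I should fit separate true and false detection probabilities for each sign, anchored by grading every observation. Pooling would count old cuttings and misplaced tail slaps as presence, inflating occupancy. Beaver cuts demonstrably made between visits are unambiguous, while cuts that merely look fresh are ambiguous, as are slaps.

For each sign and grade, I'll model detection as z·p + (1−z)·f, with z indicating occupancy, p the true rate, and f the false rate. Fixing f = 0 for unambiguous records separates the rates, provided I have enough confirmations and they are all right.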